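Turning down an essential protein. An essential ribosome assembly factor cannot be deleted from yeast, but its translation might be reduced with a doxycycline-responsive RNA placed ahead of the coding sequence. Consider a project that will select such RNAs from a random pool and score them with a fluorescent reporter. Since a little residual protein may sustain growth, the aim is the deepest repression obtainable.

The usual choice, Capture-SELEX, produces working switches much more often than selection on a ligand column. A high hit rate does not ensure that the best switch is among the hits, however. In one doxycycline library, at least, a rare aptamer that regulates about twice as strongly in yeast as typical capture clones never becomes abundant under capture. Its weak hybridisation to the capture oligonucleotide is the likely explanation.

A loading control shows whether a given protocol disfavours such RNAs. Take a known aptamer with the library's docking sequence paired inside its own fold, and a second RNA known to capture well. Apply equal labelled amounts to separate portions of beads and compare retention. Comparable retention argues for investing further in capture.

Markedly poorer retention makes a parallel column selection worth trying. Presort for expression without doxycycline, then test about 100 individual clones from each of rounds 6, 8 and 10. Pools with almost no average response must be included, since averaging conceals a rare regulator.

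For the assembly factor, run the loading control first and add the column if the folded aptamer loads badly.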